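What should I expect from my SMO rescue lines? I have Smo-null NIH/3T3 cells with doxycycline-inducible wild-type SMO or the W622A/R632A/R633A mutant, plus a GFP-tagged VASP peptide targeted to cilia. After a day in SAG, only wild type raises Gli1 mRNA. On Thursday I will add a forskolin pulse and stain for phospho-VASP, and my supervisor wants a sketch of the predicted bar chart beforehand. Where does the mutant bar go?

Draw it low, near wild type. Copying the Gli1 result would put it up with the null, which could be wrong by about the whole distance between those controls. This mutant loses transcriptional activity yet still suppresses the ciliary reporter, so sketch and measure two separate charts. If you can, include A635S, which gives PKA a serine to phosphorylate in the pseudosubstrate. It also leaves Gli1 off, but its bar should be higher, though not necessarily at null level. Reports from different groups are mixed, so test your sketch against same-day controls.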